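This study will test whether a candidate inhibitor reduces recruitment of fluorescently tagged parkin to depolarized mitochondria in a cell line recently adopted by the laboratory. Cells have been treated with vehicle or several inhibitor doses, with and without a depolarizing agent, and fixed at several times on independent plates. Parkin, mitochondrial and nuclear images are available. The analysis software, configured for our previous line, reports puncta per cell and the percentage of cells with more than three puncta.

The readout will be chosen for this line before inhibitor wells are examined. If cells collect parkin into one or two large puncta, partial inhibition can shrink and dim those puncta without changing their number. Counts could then pass the positive control and still miss the effect, while the three-puncta cutoff would classify real responders as negative.

1. We will inspect stimulated and unstimulated controls and ensure that segmentation size limits retain large clusters. If puncta are few and large, relative intensity and total area will be primary. If they are numerous and distinct, counts will remain suitable.
2. Total area will be the sum of punctum areas in each cell. Relative intensity will be mean punctum fluorescence divided by mean fluorescence in that cell's remaining cytoplasm, which helps correct for expression. Cells without puncta will have zero area and no ratio, and their frequency will be reported.
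3. Control separation will be calculated for each measure as (median₁ − median₂)/√(MAD₁² + MAD₂²), where the subscripts denote stimulated and unstimulated controls and MAD is 1.4826 times the median absolute deviation across wells. Because evidence favoring any one measure is limited, we will also check that a submaximal stimulus gives an intermediate value.
4. The control time course will determine the main time point, since this line may recruit more slowly. Later images will help reveal whether the inhibitor delays recruitment.
5. All three measures will be reported at every dose, with and without stimulus, across independent plates.
6. We will check cell number for toxicity and the mitochondrial channel for altered clustering, which can itself change punctum area.

If those checks are satisfactory, lower area and intensity will support reduced recruitment at that time point, even with similar counts. Unchanged counts alone will be treated as inconclusive.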